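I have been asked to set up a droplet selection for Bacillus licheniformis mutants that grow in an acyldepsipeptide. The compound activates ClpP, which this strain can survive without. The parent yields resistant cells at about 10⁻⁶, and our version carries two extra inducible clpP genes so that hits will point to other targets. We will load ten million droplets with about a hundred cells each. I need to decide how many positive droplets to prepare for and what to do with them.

I should prepare for about 1,000 positives, from 10⁷ droplets × 100 cells × 10⁻⁶. Cubing the frequency would predict none from clpP, but that assumes intact copies cover for a damaged one. ClpP subunits share rings, and a commonplace assembly mutant can drag wild-type protein into inactive complexes. Droplets do nothing to change that.

I also need each locus's output under the actual selection conditions. I'll compare ClpP in parent and engineered cells across all four combinations of inducer and drug. If the drug drives the native promoter far above the inserts, native mutants should tolerate high doses, while insert mutants may grow only at lower ones.

Support for this is slim and comes from another species, so I'll pilot about 10⁷ to 10⁸ cells per independent culture, including the parent. I'll recover positives, measure inhibitory concentrations with inocula far below a million cells, and sequence each copy and promoter from every resistance class. Only isolates with intact copies go on to genome sequencing. An unchanged frequency means revisiting the design before the full sort.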